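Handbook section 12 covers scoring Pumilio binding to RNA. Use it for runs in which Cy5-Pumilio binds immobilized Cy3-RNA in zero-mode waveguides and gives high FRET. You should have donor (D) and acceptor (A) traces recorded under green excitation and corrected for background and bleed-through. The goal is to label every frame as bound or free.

1. Avoid thresholding FRET efficiency when the acceptor baseline wanders. Surface-stuck protein raises A without lowering D, faking binding.
2. Remove donor blinks and bleaching, which also resemble binding.
3. Take each trace's upper donor plateau median as D0, because illumination varies.
4. Compute **A × (D − D0)²**, which becomes large only when the donor also drops.
5. Call frames bound above a threshold between baseline and anticorrelated events. Set one per trace, since scores depend on brightness.
6. Test nonbinding RNA with labeled protein at the working concentration to expose false calls.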